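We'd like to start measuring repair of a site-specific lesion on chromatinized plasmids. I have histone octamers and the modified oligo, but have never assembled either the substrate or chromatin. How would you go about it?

I'd make a closed circular substrate first, then assemble chromatin by salt dialysis. Use a plasmid with a 601 positioning sequence and tandem nicking sites flanking the lesion position. Nick it, heat with excess complementary oligo to remove the short strand, and purify the gapped DNA. Anneal a roughly tenfold excess of your 5′-phosphorylated oligo, ligate, and remove unsealed molecules with T5 exonuclease. Prepare an undamaged control alongside, and confirm the lesion by enzyme cleavage or a blocked restriction site.

Mix DNA at about 100 ng/µl with octamers in 2 M NaCl, 10 mM Tris pH 7.5 and 1 mM EDTA. Try histone to DNA mass ratios of 0.6, 0.8, 1.0 and 1.2, practicing on ordinary plasmid. Dialyze at 4°C through 1, 0.8 and 0.6 M NaCl for two hours each, then into 50 mM overnight. Choose the ratio giving clear micrococcal nuclease protection without precipitation, and store it unfrozen at 4°C.

Compare repair time courses against mock-assembled DNA, deproteinizing before the readout. Check restriction site protection near the lesion, because a little naked DNA can account for all the apparent repair. Lesion orientation matters too, with inward-facing bases usually repaired more slowly.

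If you need regular spacing across the plasmid, use NAP1 and ACF instead. Xenopus egg extract is easier for physiological chromatin, but repair can begin before assembly finishes. If you measure base excision repair patch length in that extract, compare relaxed and gyrase-supercoiled naked controls, since ligation leaves the plasmid relaxed, which can itself shorten patches.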